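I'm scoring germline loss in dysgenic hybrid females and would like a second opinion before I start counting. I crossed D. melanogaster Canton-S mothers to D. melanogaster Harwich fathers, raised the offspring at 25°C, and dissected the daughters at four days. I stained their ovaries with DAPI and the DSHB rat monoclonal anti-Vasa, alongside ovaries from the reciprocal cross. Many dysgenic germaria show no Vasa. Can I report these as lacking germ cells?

A dark germarium arises either because germ cells are missing or because those present contain nothing the antibody can detect. The second explanation matters in melanogaster–simulans hybrids, where early germ cells may show only simulans Vasa, which this monoclonal does not recognize. Those ovaries need an antibody validated against both species.

Canton-S and Harwich are both melanogaster, however. Your flies are hybrids between strains, and both of their vasa alleles encode the protein that the monoclonal detects. Go ahead with the stain you have.

Code the slides, choose settings that show germarial germ cells clearly in the reciprocal cross, and keep those settings for both groups. Locate germaria by DAPI so that you include the unstained ones, and inspect the full depth of each. For every female, divide the number containing Vasa-positive cells by the number examined. State the antibody and how you selected ovaries, including what you did with rudimentary ones. Provided the controls stained well, you can read the negative germaria as germ cell loss in the usual way.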